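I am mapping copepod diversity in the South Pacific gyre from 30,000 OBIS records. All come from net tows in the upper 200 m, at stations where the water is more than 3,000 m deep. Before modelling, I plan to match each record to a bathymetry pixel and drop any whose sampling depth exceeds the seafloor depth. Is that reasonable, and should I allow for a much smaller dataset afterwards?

Yes, it is reasonable, and you should lose almost nothing. That filter can remove about half of the records with depths in shelf-dominated compilations, probably because bottom samples sit so close to the cutoff that small errors tip them over. Your tows have kilometres of water beneath them, far more than ordinary grid error. Make both depths positive downward, drop any record deeper than its pixel, and report the number removed. Losses vary between datasets, so confirm that your count is near zero, then carry on with the modelling.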